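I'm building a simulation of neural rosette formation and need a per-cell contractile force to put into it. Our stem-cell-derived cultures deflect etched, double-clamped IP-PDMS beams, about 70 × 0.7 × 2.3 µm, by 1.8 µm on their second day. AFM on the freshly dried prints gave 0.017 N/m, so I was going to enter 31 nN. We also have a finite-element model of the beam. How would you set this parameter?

Remeasure the beams in medium before entering any force. Push sideways at midspan by AFM, through 1.8 µm, and take the force at that deflection as your parameter. Liquid alone can make these beams around six times more compliant, with little subsequent drift from warmth or two days' culture.

Meanwhile, run with 5 nN, marked provisional because that factor has narrow support. Leave your finite-element model out of the conversion, even as a correction factor: without prestress, beam models can underestimate wet stiffness three- to eightfold.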